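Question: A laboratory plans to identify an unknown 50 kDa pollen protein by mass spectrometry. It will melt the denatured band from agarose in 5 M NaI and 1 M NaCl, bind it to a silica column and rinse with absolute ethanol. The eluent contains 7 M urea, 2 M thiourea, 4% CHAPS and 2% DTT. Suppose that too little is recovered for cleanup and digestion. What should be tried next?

Model answer: Weak binding is the natural suspect, but these salt concentrations bind protein well.

Notice instead that all the protective chemistry comes at the end, after the sample has been heated and immobilised. A reagent that can forestall a change may be unable to reverse it in material already stuck to a surface.

The pollen protein is unprotected during melting, when it may form oxidised aggregates that cling to silica. The DTT in the eluent gives false reassurance, and the laboratory could use up its pollen on repeat runs with the same loss.

Poor elution appears to be the principal loss in this method, and 2% DTT at that stage is insufficient. Take a new slice, add fresh DTT to about 1% along with the salts, and then heat only until it dissolves. Confirm the gain using a known protein processed both ways. If more is still needed, keep the early DTT and elute with 0.1% SDS, removing the detergent before analysis.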